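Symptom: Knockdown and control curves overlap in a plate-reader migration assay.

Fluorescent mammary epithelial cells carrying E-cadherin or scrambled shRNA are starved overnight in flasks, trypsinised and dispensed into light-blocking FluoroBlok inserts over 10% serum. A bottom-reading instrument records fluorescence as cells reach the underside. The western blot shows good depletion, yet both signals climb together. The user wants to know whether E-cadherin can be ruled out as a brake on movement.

Move the starvation step onto the insert, with cells packed closely enough to touch, and introduce serum only once junctions have formed. Trypsin breaks the contacts through which E-cadherin would hold cells back. Freshly dispensed controls can therefore cross as freely as depleted cells, whichever detector records their arrival.

1. Wash the cells into medium free of serum, insulin and IGF1.
2. Load about 120,000 cells per cm² of membrane. Sparse cells cannot join up even if given time.
3. Leave them for 12 hours with that medium above and below.
4. Take a baseline reading to capture early crossing, then gently transfer the inserts over 10% serum.
5. Follow the rise from baseline, correct for any difference in brightness per cell, and divide knockdown by control within each run.

Some cell types do not assemble junctions during starvation, and evidence for E-cadherin in this setup is lacking. Stain a spare control insert at transfer and look for healthy cells with E-cadherin along shared borders. Until you see that, overlapping curves cannot rule the protein out.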